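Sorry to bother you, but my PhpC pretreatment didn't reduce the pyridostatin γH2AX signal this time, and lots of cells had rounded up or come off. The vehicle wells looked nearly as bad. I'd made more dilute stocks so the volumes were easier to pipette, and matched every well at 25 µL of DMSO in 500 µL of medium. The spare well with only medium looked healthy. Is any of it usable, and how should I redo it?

The DMSO is almost certainly the problem: 25 µL in 500 µL is about 5%, enough to round up and detach cells. I wouldn't use this run to judge PhpC, since dying cells produce γH2AX themselves.

Remake concentrated stocks and keep total DMSO matched at 0.1 to 0.2%, or 0.5% at most (2.5 µL per well), counting both compounds. For easier pipetting, dilute into warm medium just before use and dispense that. Pyridostatin salts can usually be dissolved in water, too.

Repeat with fresh cells at your previous doses and timings, including medium only, vehicle, each compound alone and the combination. Before fixing, check that the vehicle wells look like the untreated ones. If they still look sick, try a fresh bottle of culture-grade DMSO.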